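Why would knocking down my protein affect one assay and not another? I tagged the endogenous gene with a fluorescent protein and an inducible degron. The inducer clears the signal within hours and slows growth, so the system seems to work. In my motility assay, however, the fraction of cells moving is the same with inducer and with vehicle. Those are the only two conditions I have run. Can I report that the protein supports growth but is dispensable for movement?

Not yet. The fluorescent fusion may be partly defective, with enough activity for growth but too little for movement. Your vehicle control would then already be a motility knockdown, leaving the inducer nothing to reduce. The growth response cannot rule this out.

Run the untagged parent beside your line, with and without inducer, in the same motility assay, using at least three biological replicates. Call the untreated parent's fraction moving P, your line's with vehicle V, and its value with inducer I. The tagging cost is 1 − V/P and the depletion effect is 1 − I/V. The parent should not respond to inducer.

If the cost is near zero, keep your line. If V is well below P, rebuild with just a linker, a minimal degron and HA, which is the better default unless you need live imaging of the protein. Enrich by sorting on transient fluorescent Cas9, clone, genotype, and check depletion by immunoblot. Tag size is a likely but unproven culprit, so repeat the parental comparison on the new line.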